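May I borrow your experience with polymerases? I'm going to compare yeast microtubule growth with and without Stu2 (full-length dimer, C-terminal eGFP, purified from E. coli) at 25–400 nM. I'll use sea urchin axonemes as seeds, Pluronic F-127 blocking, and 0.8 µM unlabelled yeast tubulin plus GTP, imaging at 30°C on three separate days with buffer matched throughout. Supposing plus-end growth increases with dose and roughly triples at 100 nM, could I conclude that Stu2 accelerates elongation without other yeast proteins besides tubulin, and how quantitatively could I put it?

Stu2 made in E. coli brings no yeast partners with it, and the same tubulin and axonemes go into both conditions. With buffer matched, a dose-dependent increase points to Stu2 itself.

I do wonder about Stu2 tying up tubulin when you only have 0.8 µM. At 100 nM dimer, though, even filling all four TOG domains would leave half of it free, and depletion would slow growth, so it couldn't create your increase. At most it might flatten the top of the curve.

For numbers, measure plus-end slopes during growth phases, using DIC or another label-free method, and report rates and fold changes with uncertainty calculated across the three days. If the response saturates, fit a hyperbola above the no-Stu2 baseline for the maximum rate and apparent half-maximal concentration.

So yes, you could conclude that Stu2-eGFP accelerates plus-end elongation with no other yeast protein besides tubulin, by roughly threefold at 100 nM, in 0.8 µM tubulin at 30°C.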